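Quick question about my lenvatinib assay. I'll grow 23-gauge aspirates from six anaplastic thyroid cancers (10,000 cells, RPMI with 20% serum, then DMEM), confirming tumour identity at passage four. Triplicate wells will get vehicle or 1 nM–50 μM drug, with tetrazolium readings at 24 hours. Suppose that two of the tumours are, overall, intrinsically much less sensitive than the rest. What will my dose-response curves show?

Tetrazolium is reduced by living cells, so each curve tracks the viable population relative to its own vehicle wells. With no vasculature in the dish, you're measuring lenvatinib's direct action on tumour cells, which over 24 hours generally takes micromolar concentrations. Sensitivity that is intrinsic to those cells should largely carry through a few passages.

I do wonder whether a fine needle samples enough of each tumour. For that to change the picture, the aspirate from a mostly resistant tumour would have to consist largely of an unusual sensitive population, or the reverse. But the needle is moved back and forth through the mass, anaplastic cancers shed cells readily, and 10,000 cells is ample to capture the dominant population along those tracks. You could miss a rare or distant subclone, as a small surgical piece could, but you're asking about a large, overall difference between tumours. Sampling might nudge an individual IC50, but it is unlikely to erase that gap. Your passage-four identity check also covers the possibility of having grown mainly stromal cells.

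So I'd expect the curves to fall into two groups. All six should sit near 100% of vehicle at the low nanomolar doses. The four more sensitive cultures should then decline as the dose rises, probably most clearly in the micromolar range. The two less sensitive cultures should stay high for longer, giving curves that are shifted to the right or flatter, with more signal remaining at 50 μM.

Fit each patient separately, treating the triplicates as technical replicates. If a curve never crosses 50%, report its IC50 as greater than 50 μM and compare the responses at the top doses. Those two tumours should stand out as the cultures with the highest IC50s or the least inhibition.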